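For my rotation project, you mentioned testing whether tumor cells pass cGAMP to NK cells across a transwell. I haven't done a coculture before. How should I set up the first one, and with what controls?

Seed about 100,000 tumor cells per well in a 24-well plate. Next day, transfect them with 0.5 µg dsDNA to induce cGAMP, washing thoroughly after four hours. Add 600 µL serum-free NK medium, since ordinary serum degrades cGAMP, then a 0.4 µm insert holding 200,000 NK cells in 100 µL. If the cells need serum, try 10% charcoal-stripped FBS, which can lack that activity, after checking that cGAMP survives overnight in cell-free medium with your lot. Harvest NK cells at 6 and 18 hours for IFNB1 qPCR and viability.

Run triplicates, including NK cells alone, untransfected tumor cells, transfected cGAS-knockout tumor cells and a cell-free transfection well for DNA carryover. Use about 20 µM cGAMP as your positive control.

Tumor cytokines also cross, so include wells with recombinant ENPP1, which should remove a cGAMP-dependent response. If only the positive control responds, measure cGAMP in the medium and try an ENPP1 inhibitor.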